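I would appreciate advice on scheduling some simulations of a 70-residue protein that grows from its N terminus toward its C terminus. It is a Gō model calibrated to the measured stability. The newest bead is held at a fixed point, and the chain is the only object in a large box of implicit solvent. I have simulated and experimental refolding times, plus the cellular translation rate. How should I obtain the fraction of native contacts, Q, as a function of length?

Ordinary timescale matching will serve you here. Rapid addition can exaggerate Q when a chain grows inside a tunnel, apparently because residues enter faster than they can diffuse out and become crowded. Your box contains only the chain, so there is no passage to clear and no wall to hold residues together. You do not need an escape time or an extra allowance for transport.

Divide the simulated refolding time by the experimental one, and multiply by the cellular time per residue. Use that as your addition interval, keeping the contact energy at its calibrated value. Run 30 to 50 independent trajectories, let each new bead join without overlaps, and report mean Q with its standard error at every length.

If you later want to economize, the familiar concern applies: faster growth may leave contacts too little time to form and so lower Q. Compare the cheaper profile with the one at your scaled interval, and accept it if they agree within uncertainty. Describe the result as folding of a growing, tethered chain in open solution.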